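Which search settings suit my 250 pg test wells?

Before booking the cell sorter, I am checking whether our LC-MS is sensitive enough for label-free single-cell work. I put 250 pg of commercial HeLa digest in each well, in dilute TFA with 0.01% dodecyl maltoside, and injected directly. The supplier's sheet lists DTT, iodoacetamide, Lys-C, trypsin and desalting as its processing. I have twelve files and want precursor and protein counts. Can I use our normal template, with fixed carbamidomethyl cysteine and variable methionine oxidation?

Yes, use your normal template, and keep preparing these wells as you do now.

That template causes trouble when cells are digested and injected from one well without ever being alkylated. Their cysteines carry no added group, and without a reductant they can stay in disulfides or oxidize. The remedy there is about 1 mM DTT in the digestion mix, prompt acidification to around pH 2, and a search with unmodified cysteine.

Your supplier, however, used iodoacetamide after reduction. The cysteines already carry stable caps, which survive dilution and acid. Extra DTT would have essentially nothing to rescue, and removing the fixed modification would hide good peptides.

Keep carbamidomethylation fixed at +57.021 Da and methionine oxidation variable. Search the twelve files without match-between-runs or a larger reference run, so that each count reflects what that injection detected.

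Revisit the question when you start digesting your own cells. Labs report uneven benefits from DTT in that setting, so try wells with and without it on one plate before adopting it.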